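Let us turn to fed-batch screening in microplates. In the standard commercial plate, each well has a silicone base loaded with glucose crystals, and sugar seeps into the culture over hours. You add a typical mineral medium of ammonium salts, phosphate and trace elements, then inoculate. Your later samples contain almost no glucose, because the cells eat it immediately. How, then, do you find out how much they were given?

Most people would measure release into buffer with matching osmolality, pH and temperature. That answer comes out about twofold high. Ammonium roughly halves measurable delivery from standard silicone, with the effect flattening beyond about 20 mM, possibly because ammonia reacts with the trapped glucose. So use your actual medium, leaving out only the cells. Sample triplicate wells over time, correct for evaporation, and fit the linear stretch as mass = rate × time + burst. Do this for each plate type, since one high-release formulation barely responds to ammonium, pH or osmolality.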